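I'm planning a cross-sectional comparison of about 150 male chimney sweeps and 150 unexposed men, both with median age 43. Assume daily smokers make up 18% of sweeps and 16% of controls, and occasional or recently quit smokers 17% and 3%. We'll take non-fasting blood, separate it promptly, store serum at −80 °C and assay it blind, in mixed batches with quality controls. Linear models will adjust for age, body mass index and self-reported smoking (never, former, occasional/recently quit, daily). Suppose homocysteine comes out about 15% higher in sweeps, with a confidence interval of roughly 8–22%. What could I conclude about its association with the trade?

Serum homocysteine reflects methionine metabolism and depends mainly on folate and B12 status, kidney function, age and sex, with contributions from smoking and alcohol. Blood cells keep releasing it after collection, so prompt separation matters, and it is then stable at −80 °C. Ordinary meals shift it only modestly, and blind, mixed batches keep assay drift from becoming a group difference.

Smoking is the obvious thing to weigh, since it raises homocysteine and the groups differ. Its effect on the comparison is approximately the difference in prevalence multiplied by the effect per smoker. Daily smokers run roughly 10–20% higher than nonsmokers, so your two-point gap in daily smoking would contribute less than half a percent. The gap in occasional or recently quit smokers is 14 points, but even giving them the full daily-smoker effect would produce only about 1.5–3%, and their real effect is probably smaller. Those figures are before adjustment. Your model gives these men their own category, so imperfect self-reporting should leave only a fraction of that amount. To account for 15%, they would need about double everyone else's homocysteine, which light or recent smoking does not produce. You can keep the smokers in the analysis.

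You could therefore conclude that working as a chimney sweep is associated with about 15% higher serum homocysteine after adjustment for age, body mass index and smoking, with the data compatible with roughly 8–22%. If controls average around 12 µmol/L, that is an excess of nearly 2 µmol/L. As this is a cross-sectional comparison, it establishes an association with the trade, without identifying soot as the cause or measuring cardiovascular risk. Report it as a moderate elevation in sweeps that their smoking habits do not plausibly explain.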